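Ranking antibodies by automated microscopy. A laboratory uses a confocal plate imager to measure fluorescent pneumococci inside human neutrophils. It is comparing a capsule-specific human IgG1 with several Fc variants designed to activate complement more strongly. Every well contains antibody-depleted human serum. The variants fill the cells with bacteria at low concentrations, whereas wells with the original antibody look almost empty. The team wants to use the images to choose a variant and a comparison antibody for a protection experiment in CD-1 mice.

Every well contains human complement, but the animals will supply mouse complement. Better imaging cannot correct that mismatch. A wild-type IgG1 that barely works in human serum can drive uptake in mouse serum and protect mice, so these plates may exaggerate the variants' advantage.

Repeat the screen with 2.5% CD-1 serum alongside 2.5% pooled human serum depleted of IgG and IgM. Keep the human neutrophils. Despite its reputation for weakness, mouse complement supports their uptake of bacteria at this concentration. Raise it only if a positive control barely exceeds background.

Confirm equal binding, then titrate the parent and variants twofold from about 8 µg/mL. Opsonize the fluorescent bacteria, preferably the challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, fix, and image. Give each serum its own no-antibody and irrelevant-IgG1 wells, and test every candidate in each serum after heating that serum at 56°C for 30 minutes. Heating should abolish complement-dependent uptake. Use optical sections to verify internalization.

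Plot mean fluorescence per neutrophil. Within each serum, divide the parent concentration by the variant concentration giving equal uptake, reporting a lower bound if the parent never gets there. Keep raw values, because normalizing to the parent hides its change between sera.

Choose for the animals from the mouse curves, favoring variants also active in human serum, and confirm finalists in 5% normal human serum. If the advantage shrinks in mouse serum, plan for a smaller effect, though the variant may still win. Give the parent at the variant's dose and about three times higher, and never treat it as an inactive control. Measure bacteremia and survival, analyzing the sexes separately.

The evidence comes from one antibody family, and mouse serum is not a validated predictor of dose. The two parent groups provide your own check.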